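Dopamine transporter scans are meant to reveal the loss of nerve endings deep in the brain. Software often resizes each head and averages a fixed number of the brightest image points. Resizing leaves small heads with an oversized target, so only its brightest core is counted, and disease can be missed.

Any score can be lifted like this by a trait that nobody meant to measure.

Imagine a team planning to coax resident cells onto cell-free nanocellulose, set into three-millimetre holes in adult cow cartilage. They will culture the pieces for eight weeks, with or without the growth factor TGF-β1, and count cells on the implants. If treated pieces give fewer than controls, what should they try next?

They should ask what else differs between the groups and could inflate a count. The equivalent of head size here may be decay. Cultured cartilage can shed its surface, apparently letting cells out, and TGF-β1 can restrain the shedding. Switching factors might mean abandoning one that protects the tissue.

The pattern isn't found everywhere, and unlike the scans it has no correction formula, so the next step is to check the slides. A blinded observer should count implant cells and grade surface erosion from 0 (smooth) to 3 (gone) in every vertical section, with fresh cartilage for reference. If the sparse implants lie beside smoother surfaces, the result suggests protection, and attraction has not been ruled out.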